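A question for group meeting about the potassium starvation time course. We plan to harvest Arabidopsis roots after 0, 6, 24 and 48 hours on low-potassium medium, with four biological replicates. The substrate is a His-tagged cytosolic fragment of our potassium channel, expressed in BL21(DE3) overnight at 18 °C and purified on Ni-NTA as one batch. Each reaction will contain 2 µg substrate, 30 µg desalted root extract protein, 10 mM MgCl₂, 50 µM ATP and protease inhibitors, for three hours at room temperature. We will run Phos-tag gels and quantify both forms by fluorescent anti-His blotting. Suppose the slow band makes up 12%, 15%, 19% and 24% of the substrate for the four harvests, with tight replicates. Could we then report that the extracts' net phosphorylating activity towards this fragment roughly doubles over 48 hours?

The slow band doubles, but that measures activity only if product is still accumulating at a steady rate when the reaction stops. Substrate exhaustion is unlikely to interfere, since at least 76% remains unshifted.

A rate also needs a starting value, and this design supplies only endpoints. Dividing one endpoint by another treats each reaction as a line through the origin. If the fragment entered the tube partly shifted, the unstarved extract might have added very little, and starvation could have multiplied that small contribution many times. Replicates sharing one substrate batch would agree just as tightly.

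Whether such a starting shift is realistic cannot be reasoned out from the protocol. There is limited experimental evidence that a plant channel fragment purified from BL21 can already be phosphorylated despite having no kinase domain. The amount varies in ways that are not established, so it must be measured for this batch.

A doubling should therefore not be reported yet. Unreacted substrate should first be run on Phos-tag with and without alkaline phosphatase. If treatment reduces a slow band, the batch should be dephosphorylated and repurified on Ni-NTA before reuse. The 0 and 48 hour extracts should then be sampled at 0, 15, 30, 60 and 180 minutes, which also tests whether accumulation stays steady. The fold change to report is the ratio of gains above the measured starting fraction within the linear interval, and it may well exceed two.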